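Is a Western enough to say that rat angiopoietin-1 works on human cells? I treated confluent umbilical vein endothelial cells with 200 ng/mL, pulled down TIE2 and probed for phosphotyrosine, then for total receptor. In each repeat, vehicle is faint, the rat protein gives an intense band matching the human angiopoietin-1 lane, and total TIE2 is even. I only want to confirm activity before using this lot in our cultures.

**Best answer:** A band like yours arises when receptor from every part of the cell is pooled, so its intensity reflects average TIE2 phosphorylation across the dish.

That averaging causes trouble when a feeble or poorly oligomerized ligand, sometimes one from another species, switches on just a few patches of receptor where cells touch. The lane can then resemble vehicle despite real signaling. In that case, you would stain monolayers and measure phosphorylated relative to total TIE2 inside the junctions before declaring the ligand inactive.

Your rat lane, however, is as intense as the human positive control. The response is plain even after averaging, so there is no false negative to investigate. Yes, the Western is enough.

Use exposures that are not saturated, subtract local background, and divide each phosphotyrosine band by its total TIE2 band. Express the result relative to vehicle on the same membrane, and summarize across your independent repeats. Report that the rat protein activates human TIE2, giving the cells, lot and dose, and go ahead with your cultures.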